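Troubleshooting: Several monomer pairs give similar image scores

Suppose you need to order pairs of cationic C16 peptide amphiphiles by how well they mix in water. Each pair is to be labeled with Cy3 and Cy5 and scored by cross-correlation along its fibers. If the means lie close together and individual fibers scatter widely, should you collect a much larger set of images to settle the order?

Extra images sharpen each mean but preserve any bias in it. In these fibers, giving each monomer the other's dye changes the mean and the distribution of the score. It happens even with 5 mol% labeling at the C-terminus, well away from the β-sheet segment, so a consistent labeling scheme cannot be assumed to protect the order.

Before using images to rank, make every pair with both dye assignments, in several independent preparations handled side by side. Calculate a mean per preparation. Assignment matters if these means are clearly farther apart between assignments than among repeats.

By default, obtain the order as follows.

1. Mix unlabeled monomers before assembly, spanning a range of compositions at 40 µM total, and include both pure monomers.

2. After full assembly, measure circular dichroism near 220 nm and subtract the composition-weighted sum of the pure signals. A clear remainder suggests mixing. No remainder is consistent with segregation, even within shared fibers, but is uninformative when the pure signals resemble each other.

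3. Dilute 4 mM equimolar co-assemblies and pure fibers 100-fold into D2O, ensuring that fibers persist.

4. Follow each monomer's fully deuterated fraction by mass spectrometry from minutes to days. This needs distinguishable masses.

5. Read kinetics that converge relative to the pure fibers as suggesting mixing. For segregated pairs with a fast-exchanging monomer in common, greater slowing of that monomer suggests less segregation, which can separate pairs tied in step 2.

Will this definitely settle the order? You can rely on the unlabeled measurements being free of label bias, and they give a workable qualitative ranking, although the exchange readings are inferences whose accuracy against known mixing isn't established. Checking both assignments tests the images, but it might not rescue their ranking, given the wide scatter among fibers. Put your effort into the five steps above, and confine imaging to shared fibers, separate fibers and large blocks.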